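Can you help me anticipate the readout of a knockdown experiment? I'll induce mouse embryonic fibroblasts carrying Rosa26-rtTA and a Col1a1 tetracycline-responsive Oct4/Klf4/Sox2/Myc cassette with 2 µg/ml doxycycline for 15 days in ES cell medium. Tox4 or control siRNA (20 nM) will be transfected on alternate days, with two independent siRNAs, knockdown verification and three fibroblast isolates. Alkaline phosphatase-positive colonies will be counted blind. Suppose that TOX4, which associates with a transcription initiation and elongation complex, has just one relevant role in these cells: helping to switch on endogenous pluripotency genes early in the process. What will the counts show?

The path to a counted colony begins with doxycycline activating rtTA, which drives the four-factor cassette. The factors then push a minority of fibroblasts to activate pluripotency genes, and those cells multiply into colonies that stain for alkaline phosphatase.

The first place to lose colonies is factor supply. Since TOX4 associates with transcription machinery, its depletion could conceivably weaken rtTA-driven expression, and both siRNAs would reproduce that artefact. However, this requires a second role for TOX4, which the stated supposition excludes, and association with such a complex does not itself imply a particular need at the tetracycline promoter. Factor supply should therefore be comparable. Measuring cassette-specific transcript around day two would check that assumption in the real experiment.

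The next step, endogenous gene activation, is where cells are held back. Transfection on alternate days should maintain depletion through this early window. Cells that escape transfection or retain enough TOX4 can still proceed, and dilution of siRNA in growing colonies matters less once the sensitive step has passed.

At staining, alkaline phosphatase marks partly reprogrammed colonies as well as fully reprogrammed ones, particularly while doxycycline remains present. This could conceal a defect confined to late maturation. Here, though, the defect is early, during entry into the programme that produces expanding, phosphatase-positive colonies. Some transgene-supported colonies may still stain and soften the difference, but they are unlikely to erase it.

The counts should show fewer alkaline phosphatase-positive colonies with both Tox4 siRNAs than with control siRNA across the three isolates, with the more effective siRNA probably giving the larger drop. Some colonies should remain, and the size of the reduction cannot be fixed from the information given. Under the supposition, the decrease reflects impaired early reprogramming.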